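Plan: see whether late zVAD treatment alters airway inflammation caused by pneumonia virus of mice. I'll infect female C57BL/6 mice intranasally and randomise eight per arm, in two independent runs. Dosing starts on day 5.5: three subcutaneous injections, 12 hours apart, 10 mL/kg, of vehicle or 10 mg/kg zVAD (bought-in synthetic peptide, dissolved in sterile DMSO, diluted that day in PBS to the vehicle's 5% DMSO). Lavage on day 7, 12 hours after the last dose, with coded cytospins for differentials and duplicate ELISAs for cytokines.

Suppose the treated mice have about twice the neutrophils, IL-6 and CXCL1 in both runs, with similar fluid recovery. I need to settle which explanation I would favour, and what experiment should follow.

zVAD inhibits caspase-8 as well as the executioner caspases, and caspase-8 normally restrains RIPK1 and RIPK3. In an infected lung, with TNF and viral RNA present, it could divert cells from apoptosis into necroptosis. Their released contents would stimulate IL-6 and CXCL1 production and recruit neutrophils.

Could the injection itself be inflammatory? Both arms get the same DMSO, volume and handling, and a synthetic peptide is an unlikely source of appreciable endotoxin. With similar lavage recovery, coded counts and agreement between runs, I would accept the doubling as a drug effect.

Longer neutrophil survival could contribute, but explains the cytokine rise less directly. Infected cells might also survive longer and yield more virus, although starting on day 5.5 leaves most viral expansion already complete. I therefore favour a switch to inflammatory cell death, as a working hypothesis that lavage alone cannot prove.

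Next I will compare zVAD and vehicle in infected MLKL-deficient mice and wild-type littermates, using the same schedule and including uninfected groups. Alongside the existing readouts, I will measure lung viral load, lavage LDH, and phosphorylated MLKL and cleaved caspase-3 in sections.

Necroptosis predicts that zVAD will raise phosphorylated MLKL and LDH in wild-type mice, and that the extra inflammation will largely disappear in the knockouts. If it persists, viral load and neutrophil apoptosis become the next leads, along with RIPK signalling that does not need MLKL.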